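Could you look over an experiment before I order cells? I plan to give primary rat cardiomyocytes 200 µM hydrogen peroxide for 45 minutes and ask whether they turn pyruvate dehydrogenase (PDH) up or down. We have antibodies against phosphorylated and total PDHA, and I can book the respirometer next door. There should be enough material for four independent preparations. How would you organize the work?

Reserve enough cells for a direct PDH activity assay, because your conclusion will depend on it. In HEK293T cells, peroxide inhibits PDH by oxidizing cysteines on its DLAT subunit, even as inhibitory PDHA phosphorylation falls and respiration rises. Both of your readouts would call that activation. Results differ between labs, and the response isn't established in primary cells, so test it in yours.

1. Split each preparation into treated and untreated dishes at equal density. Keep your planned exposure, adding 400 µM for 1 hour as a reference if cells allow.

2. Divide every harvest. Blot one portion for phosphorylated and total PDHA, and make a mitochondrial lysate from the other.

3. Follow NADH formation in the lysate with 0.2 mM GNE-140 present to block lactate dehydrogenase. Subtract the rate without pyruvate and normalize to protein. This gives enzyme activity, though it doesn't give flux in a living myocyte.

4. Allow several hours for PEG exchange on parallel material. It reveals reversibly oxidized cysteines as shifted bands on a DLAT immunoblot.

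5. If activity drops and you need to establish the cause, use a line you can edit. Reconstitute DLAT knockout cells with wild-type or C488S/C586S/C618S DLAT, which resists peroxide inhibition in HEK293T cells. Give each line an untreated control, since the mutant starts with higher activity.

The respirometer can wait, as other fuels can support oxygen consumption while PDH is inhibited.

If activity and phosphorylation move in opposite directions, keep the blot as a guide to direction at this exposure. If activity falls while phosphorylation falls or holds steady, report the activity result and follow up DLAT oxidation.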